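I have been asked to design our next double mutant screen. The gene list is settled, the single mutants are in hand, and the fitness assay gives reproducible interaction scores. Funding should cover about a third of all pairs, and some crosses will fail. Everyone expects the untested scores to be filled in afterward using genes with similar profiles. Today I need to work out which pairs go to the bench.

What does the filling step need from me? It needs trustworthy neighbors, and it can compare two genes only where both were tested against the same partner. If I scatter at one-third coverage, that happens for one partner in nine. Giving each gene an equal quota won't improve the average.

Suppose I cross a random panel against everything instead. Its share of the gene list would be 1 − √(1 − 1/3), about 18%, against that 11%. This extra overlap is the likely, though unproven, reason panels can win with half or more missing. If I could afford 60% coverage, I'd scatter.

So I'll deduct expected failures and some random validation pairs outside the panel. For my N genes, I'll find the largest affordable m using m(N − m) + m(m − 1)/2, draw m genes by lot, and measure all their pairs.

Genes unlike any member may fare badly, and experience elsewhere is inconsistent. I'll rehearse both designs on a dense map if I can find one, then test real predictions against validation scores excluded from similarities and features.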